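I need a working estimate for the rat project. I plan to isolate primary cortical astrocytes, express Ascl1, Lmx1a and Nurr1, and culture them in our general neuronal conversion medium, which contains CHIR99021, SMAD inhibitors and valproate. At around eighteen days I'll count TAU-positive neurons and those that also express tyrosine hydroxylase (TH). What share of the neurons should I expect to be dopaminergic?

I can't give a defensible percentage yet, because it may depend heavily on the medium. With these factors plus REST knockdown, human stem-cell-derived glial progenitors yield only a few percent TH-positive neurons in NDiff227 with this cocktail. Cocktail-free B27/Neurobasal raises that roughly tenfold or more without much changing neuron numbers.

For rat astrocytes, that is a risk to check. Adult fibroblasts on their own protocol lose much of their neuron yield without the cocktail, so I shouldn't simply discard it.

I'll divide one transduced batch four ways: our usual medium, and B27/Neurobasal with the full cocktail, without CHIR99021, or without any cocktail. The B27 will be vitamin A-free, and growth factors and factor expression will be matched throughout. On day 14, I'll count both TH-positive neurons and all TAU-positive neurons per well. TAU alone could hide a loss of subtype, while the TH percentage alone could flatter a nearly empty well.

I'll choose the medium with the most TH-positive neurons per well and base my estimate on that.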